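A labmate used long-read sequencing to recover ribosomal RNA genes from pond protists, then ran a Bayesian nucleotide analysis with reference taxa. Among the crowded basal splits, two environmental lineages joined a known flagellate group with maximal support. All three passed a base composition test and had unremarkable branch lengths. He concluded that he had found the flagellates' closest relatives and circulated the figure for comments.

His checks address skewed composition and attraction among the group's own members. They miss what the other taxa may be doing. In nucleotide trees, as in protein trees, rapidly changing lineages can gather on chance matches. Conservative lineages then fall together by default, sharing mostly ancestral bases, and the posterior can still be maximal.

I would ask him for two divergence rankings that ignore his figure. One counts the changes unique to each sequence at almost invariant positions. The other uses 100 random sequences of the same length and average base frequencies, added one at a time under parsimony, to see which branches attract them. Crucially, he should take out branches attracting at least 5% and start again, about four times, since the wildest sequences disguise moderately fast ones. Late rounds should be judged by rank. These diagnostics rest on limited protein evidence, so he should also check that varying the cutoff preserves the order.

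If his three lineages remain the least diverged, slowness alone predicts his result, and he needs other genes before claiming kinship. If they are spread through the ranking and withstand changes of model and sampling, provisional acceptance is reasonable.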